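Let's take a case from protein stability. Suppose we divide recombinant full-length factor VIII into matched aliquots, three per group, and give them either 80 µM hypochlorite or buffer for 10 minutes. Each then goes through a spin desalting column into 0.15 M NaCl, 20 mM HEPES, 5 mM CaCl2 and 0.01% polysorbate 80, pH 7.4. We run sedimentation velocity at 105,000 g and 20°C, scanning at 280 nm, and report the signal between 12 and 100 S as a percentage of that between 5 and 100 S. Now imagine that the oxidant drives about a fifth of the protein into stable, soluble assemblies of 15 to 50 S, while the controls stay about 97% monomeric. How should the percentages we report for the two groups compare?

Spin desalting and absorbance sedimentation were built around soluble proteins that pass through the resin without sticking, sediment slowly enough to be scanned, and absorb in proportion to their mass. It is worth checking whether oxidized factor VIII still behaves that way.

The column could preferentially retain aggregates, since factor VIII is adsorptive and oxidation can expose hydrophobic surfaces. However, assemblies of 15 to 50 S are roughly tens of nanometres across, so they are excluded from the pores and are far too small to be filtered out between the beads. They should elute with the monomer, and the salt and polysorbate discourage sticking. Losing even half of them would leave about 11% aggregate. Erasing the difference would take nearly 90% selective loss, which is implausible for stable, soluble material.

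The largest assemblies could also pellet before being recorded, but at 105,000 g a 50 S species needs roughly 40 minutes to cross the solution column, so ordinary early scans will catch it. The monomer, at about 7 to 8 S, sits inside your denominator and below the 12 S cutoff.

Finally, hypochlorite can alter tryptophan absorbance, and aggregates scatter some light. Aggregates would need to absorb several times less per unit mass than monomer to disappear, whereas these effects should shift the result by only a few percentage points.

You should therefore report roughly 20% for the oxidized aliquots, perhaps slightly more with the pre-existing aggregate, against about 3% for the controls. The method should show that difference clearly.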